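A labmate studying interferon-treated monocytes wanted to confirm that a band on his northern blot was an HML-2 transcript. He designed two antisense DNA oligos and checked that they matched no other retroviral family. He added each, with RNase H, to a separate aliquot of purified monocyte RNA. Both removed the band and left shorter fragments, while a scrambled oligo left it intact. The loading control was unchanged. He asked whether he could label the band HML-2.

Endogenous retrovirus families can share responsiveness to interferon and NF-κB, so lowering one in living cells might lower others regardless of sequence. That is why a cellular knockdown phenotype calls for measuring other expressed families. His depletion, however, took place in purified RNA, where there is no signaling or transcription to carry such an effect. Cleavage there depends on base pairing, which his search, independent oligos and scrambled control address. He can label the band HML-2 and continue without surveying other families.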